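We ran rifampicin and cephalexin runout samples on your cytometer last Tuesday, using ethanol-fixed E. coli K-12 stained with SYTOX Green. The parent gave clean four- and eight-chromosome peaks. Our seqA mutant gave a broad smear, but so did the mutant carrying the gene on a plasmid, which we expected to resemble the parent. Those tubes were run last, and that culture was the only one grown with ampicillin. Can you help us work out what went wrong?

My best bet is that the plasmid isn't restoring the right SeqA level. The mutant's smear fits asynchronous initiation, but excess SeqA also disturbs replication. Plasmid loss comes next, since ampicillin is quickly degraded. Plate with and without antibiotic, and blot for SeqA if possible. For loss, use fresh carbenicillin at 100 µg/mL. For wrong dosage, use a single copy under its native promoter.

Incomplete runout could also blur the peaks. Repeat at OD600 0.15 with fresh rifampicin at 300 µg/mL and cephalexin at 10 µg/mL for four hours. Include both strains carrying empty vector to test the selection's effect.

First, though, rerun your leftover fixed cells at matched cell and dye concentrations, with the parent first and last. Sharp parent peaks both times would argue against run order.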